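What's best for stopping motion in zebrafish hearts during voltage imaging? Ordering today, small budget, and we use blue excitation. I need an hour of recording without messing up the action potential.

Order para-aminoblebbistatin. It inhibits myosin like ordinary blebbistatin but is photostable, more soluble and much less fluorescent. Ordinary blebbistatin is cheaper, but blue light inactivates it and makes it phototoxic. The smallest vial should do if you keep bath volumes low.

1. Make a 10 to 20 mM stock in DMSO and freeze single-use aliquots in the dark.
2. For isolated hearts, start around 10 to 20 µM for 30 minutes and increase toward 50 µM if motion persists. Intact larvae often need 50 to 100 µM for one to two hours. Keep DMSO at or below 0.5%.
3. Leave the drug in the bath during recording, hold the temperature steady, and oxygenate the solution for adult hearts.
4. Illuminate in short bursts, since the voltage dye can itself cause photodamage over an hour.
5. Run a few hearts for the full hour first, comparing early and late action potential duration at the same rate. Effects should be small, but a microelectrode recording before and after the drug is the best check.

If it is out of stock, para-nitroblebbistatin also tolerates blue light, though it is less soluble. For early embryos, a tnnt2a morpholino stops contraction without a drug, but the loss of flow alters heart development. Avoid BDM despite its price, because it affects ion currents and changes the action potential.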